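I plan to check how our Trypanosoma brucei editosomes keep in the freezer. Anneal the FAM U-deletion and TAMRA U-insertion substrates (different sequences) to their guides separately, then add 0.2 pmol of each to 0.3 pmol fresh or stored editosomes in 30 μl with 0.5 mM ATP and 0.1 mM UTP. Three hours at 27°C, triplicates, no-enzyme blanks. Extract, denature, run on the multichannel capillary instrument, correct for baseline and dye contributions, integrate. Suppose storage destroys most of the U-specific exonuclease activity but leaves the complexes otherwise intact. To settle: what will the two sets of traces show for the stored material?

Deletion requires the U-specific exonuclease to remove unpaired uridines before ligation, whereas insertion depends on the terminal uridylyl transferase and ligase. Separate annealing, different sequences and dye correction allow the two pathways to be read independently.

One possible complication is that stalled deletion substrate could occupy complexes and depress insertion. However, 0.2 pmol of it cannot occupy all of a nominal 0.3 pmol of editosomes, and both preparations face the same competition. A large effect would require a small active fraction and nearly irreversible binding over three hours, which nothing here suggests. The exonuclease can also trim added uridines, so its loss may shift insertion intermediates, but the guide protects correctly paired additions and selects them for ligation.

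The stored material should therefore show a selective deletion defect. The FAM traces will have much less fully edited product and more untrimmed fragment, possibly with partly trimmed intermediates and some ligation without complete deletion. Residual exonuclease acting for three hours may make the product loss smaller than the activity loss. The TAMRA traces should show fully edited insertion product at about the fresh level, with at most modest changes in minor peaks. The blanks should show only input fragments.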